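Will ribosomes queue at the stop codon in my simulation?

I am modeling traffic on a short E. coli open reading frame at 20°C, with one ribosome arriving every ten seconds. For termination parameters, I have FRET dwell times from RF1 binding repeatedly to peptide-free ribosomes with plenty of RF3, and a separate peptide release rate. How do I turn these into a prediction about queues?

Most people would add the release time to those dwells, get a few seconds, and predict little queuing. But rebinding bypasses a slow activation step that precedes rotation after real termination, however abundant RF3 is. At 20°C, allow roughly 15 to 30 s for short peptides, enough to cause queues at your arrival rate. At 30°C, activation takes under a second.

Measure from first RF1 binding to rotation on complexes carrying your peptidyl-tRNA, then add factor departure and recycling. Use your own peptide and stop codon, since few have been characterized.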